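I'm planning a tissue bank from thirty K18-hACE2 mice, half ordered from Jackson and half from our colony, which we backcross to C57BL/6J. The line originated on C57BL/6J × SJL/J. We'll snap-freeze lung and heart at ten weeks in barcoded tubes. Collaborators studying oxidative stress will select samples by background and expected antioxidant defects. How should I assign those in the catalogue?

You are about to make claims about individuals from the history of a population, and that history includes two strains. A pedigree gives the odds of inheriting an allele, but cannot tell you which copy a particular pup received from a heterozygous parent.

Your collaborators will read "C57BL/6J" as meaning that the redox enzyme NNT is absent. SJL/J has functional Nnt, however, so some could request deficient tissue and receive tissue with the enzyme present.

Neither of your sources guarantees the deletion. K18-hACE2 mice of Jackson origin can carry the intact allele, probably from that SJL/J ancestry, and home backcrossing does not always clear it. Take a tail sample from each of the thirty at collection, and run a PCR that separates intact from deleted Nnt. Give every barcode separate fields for supplier, breeding history and measured genotype. Enter "full-length NNT expected" for mice with one or two intact copies, and "deficient" only for deletion homozygotes. Leave the field as "unknown" until that animal has a clear result.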